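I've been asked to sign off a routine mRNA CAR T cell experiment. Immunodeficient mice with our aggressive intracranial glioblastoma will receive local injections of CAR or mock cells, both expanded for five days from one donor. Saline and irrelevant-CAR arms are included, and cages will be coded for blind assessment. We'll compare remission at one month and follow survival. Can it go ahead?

Biased scoring would be most people's first concern, but the coded cages deal with it. What makes me pause is that the comparator could be therapeutic in its own right. When a control delivers nearly the maximum response, a real benefit has nowhere to show. That happens after near-total resection of subcutaneous tumors, where unexpanded mock cells can clear around 80–100%, for unresolved reasons. There I'd make burden on days 2–8 primary and consider expanding the cells.

But that ceiling requires controls that cure most of the mice. Ours are expanded cells facing an aggressive tumor in the brain, a setting where limited evidence suggests that mock cells are unlikely to produce remissions, and our saline and mock arms will check that. Any cures due to the CAR should have ample room to show, and a lack of cures couldn't be blamed on successful controls. I'll approve the plan with its existing arms, keeping one-month remission and survival as written.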